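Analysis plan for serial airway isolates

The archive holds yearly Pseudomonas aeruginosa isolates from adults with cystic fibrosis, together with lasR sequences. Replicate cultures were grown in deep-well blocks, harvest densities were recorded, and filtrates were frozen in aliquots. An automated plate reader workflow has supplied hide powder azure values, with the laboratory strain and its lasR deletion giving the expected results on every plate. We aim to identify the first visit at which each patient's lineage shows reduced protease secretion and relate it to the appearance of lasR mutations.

Primary outcome. Reduced secretion will be defined by casein and elastin degradation. The existing hide values will not determine status, because some clinical lasR mutants retain a normal hide signal after losing most of their activity on the other two substrates. In a time series, this could date the loss too late or erase it altogether. Successful plate controls show only that hide works in the laboratory background.

Samples. Previously unthawed filtrates will be diluted with medium to one harvest OD600 equivalent. Each batch will contain sterile medium, heated filtrate (95°C, 10 minutes), and isogenic parent and mutant pairs, including clinical pairs where available.

Measurements. Paper disks of 6 mm on skim milk agar will receive 30 µL each. The response will be clearing diameter less 6 mm after 16 hours at 37°C. Another 100 µL of the same filtrate will be shaken with 10 mg of Elastin-Congo Red in 900 µL of 100 mM Tris containing 1 mM CaCl₂ (pH 7.5) at 37°C, for a fixed time between 6 and 18 hours. After centrifugation, supernatants will be transferred to microplates for blank-corrected A495. Wild-type dilution curves will define both working ranges and supply relative activities.

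Classification. An analyst unaware of isolate genotype and visit will place thresholds between the proficient and deficient controls, with allowance for replicate variation. Two low activities will mean reduced, and two retained activities will mean intact. Borderline and split outcomes will be repeated, with persistent splits listed by substrate.

Timing. Each lineage's first reduced isolate will be compared with its first lasR variant. Mismatches will prompt checks for metallic sheen and low 3-oxo-C12-homoserine lactone, and will remain in the analysis if confirmed.

Limitations. Support for this substrate choice covers few backgrounds and one medium, and some mutants may escape both assays. We will therefore report how well each substrate separates our own control pairs.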